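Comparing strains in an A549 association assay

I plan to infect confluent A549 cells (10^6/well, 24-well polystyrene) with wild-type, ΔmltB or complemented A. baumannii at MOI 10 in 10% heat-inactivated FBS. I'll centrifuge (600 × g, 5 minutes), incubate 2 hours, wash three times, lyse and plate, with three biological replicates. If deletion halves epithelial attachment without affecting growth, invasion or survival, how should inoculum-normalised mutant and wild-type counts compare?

An association assay counts the viable bacteria that remain in a well after washing. Centrifugation brings the strains into contact with the monolayer, the washes remove loosely held bacteria, and lysis releases both attached and internalised ones. Dividing recovered CFU by the measured inoculum corrects for small differences in dose, which here is about 10^7 CFU per well. With growth and survival equal, and internalised bacteria normally a small minority, the count mainly follows attachment.

A. baumannii also sticks well to polystyrene, so it is reasonable to ask whether the plastic contributes. To hide or mimic a twofold difference, plastic-bound bacteria would have to make up a substantial share of the count. Here, 10^6 cells form a confluent layer over roughly 2 cm², leaving very little of the floor exposed, and the spin directs bacteria onto that layer and away from the walls. Serum proteins also coat the remaining plastic and tend to reduce nonspecific binding, while two hours allows little biofilm development. As a rough illustration, even if plastic supplied a tenth of the wild-type count and bound both strains equally, the mutant-to-wild-type ratio would move only from 0.50 to 0.55. That would not change the interpretation.

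**The mutant's inoculum-normalised count should therefore be about half that of the wild type**, and the complemented strain should return to approximately the wild-type level. For example, if the wild type gives 10^6 CFU per well, or 10% of its inoculum, the mutant should give about 5 × 10^5 CFU, or 5%. The absolute percentages will depend on the isolate and on how vigorously you wash. Calculate the mutant-to-wild-type ratio within each biological replicate, and expect the three values to scatter around 0.5.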